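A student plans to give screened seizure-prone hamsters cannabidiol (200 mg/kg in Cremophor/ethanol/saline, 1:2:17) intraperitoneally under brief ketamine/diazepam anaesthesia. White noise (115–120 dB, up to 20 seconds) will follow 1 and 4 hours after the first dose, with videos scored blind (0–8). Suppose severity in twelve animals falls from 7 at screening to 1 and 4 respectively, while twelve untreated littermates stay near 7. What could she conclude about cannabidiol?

The treated hamsters differ from their littermates in receiving cannabidiol, vehicle, handling and anaesthesia, so each could contribute to the fall.

The vehicle is 10% ethanol. At an assumed 5–10 mL/kg, that supplies roughly 0.4–0.8 g/kg, which could dampen seizures somewhat at one hour but should be largely cleared by four. Neither this nor handling is likely to explain a six-point drop alone.

The anaesthetic matters much more. Brief ketamine/diazepam anaesthesia is a restraint method for ordinary laboratory animals, and its use assumes that the outcome is insensitive to drug remaining after waking. Audiogenic seizures lack that property. Diazepam enhances GABA-A inhibition and is a standard anticonvulsant, while ketamine blocks NMDA receptors, and both suppress seizures below anaesthetic doses. Diazepam also has active metabolites that can act for hours. Strong protection at one hour, fading by four, is just what this combination could produce without any cannabidiol. The untreated littermates show only that the phenotype is stable on retesting, and blind scoring cannot separate the drugs.

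She could conclude that the whole procedure temporarily reduced seizure severity, but could attribute none of that reduction specifically to cannabidiol. Animals given only anaesthetic and vehicle would probably also show a large fall. She should inject awake hamsters, which is routine for intraperitoneal dosing, and compare cannabidiol with an equal volume of vehicle at both times. If anaesthesia is unavoidable, very brief isoflurane in both groups is preferable, because even a matched ketamine/diazepam control could leave too little seizure activity to reveal further protection.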